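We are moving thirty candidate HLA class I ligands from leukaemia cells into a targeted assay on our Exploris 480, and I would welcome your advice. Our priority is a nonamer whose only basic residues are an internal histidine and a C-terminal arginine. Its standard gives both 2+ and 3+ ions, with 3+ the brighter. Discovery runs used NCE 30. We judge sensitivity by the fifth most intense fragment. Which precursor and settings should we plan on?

Keep both ions, and pencil in NCE 16 for the 3+ and 26 to 30 for the 2+. What matters is whether charge outnumbers Arg, Lys and His, wherever they sit. At 3+, your nonamer has one proton too many, which likely opens up cleavage at little energy despite the terminal arginine.

Your scoring rule does not justify a cautious 22. Five good fragments may be plentiful at about half the discovery energy, so accept surviving precursor.

1. Apply the same count to all thirty, and begin with those carrying excess charge.
2. Infuse pools whose isolation windows do not overlap. Test each ion at every even NCE from 4 to 42, with five scans apiece in randomized order. Starting at 20 could miss the peak.
3. Using averaged intensities of fragments at least three residues long, without precursor-derived ions, find where the fifth strongest is largest and check that it declines on both sides. Trust this over my estimates, since peptides vary.
4. Confirm the dominant charge by LC-MS and acquire references at the selected energies.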